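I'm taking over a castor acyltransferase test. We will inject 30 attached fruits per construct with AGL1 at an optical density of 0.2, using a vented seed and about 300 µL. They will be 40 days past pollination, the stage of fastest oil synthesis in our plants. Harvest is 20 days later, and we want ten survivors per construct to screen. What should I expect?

Any plan that wounds a growing seed and then waits makes me ask whether it will last. Very young tissue may not, possibly because it is still dividing, and castor injected at 20–30 days nearly all aborts within 20 days.

That near-total loss belongs to younger seeds than mine, however. At 40 days I'm already at the best compromise between survival and oil still to be made. I should lose the normal 50–60%, even with dilute bacteria and venting, which leaves about 12–15 fruits per construct. That meets the target, so I'll run it as written.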